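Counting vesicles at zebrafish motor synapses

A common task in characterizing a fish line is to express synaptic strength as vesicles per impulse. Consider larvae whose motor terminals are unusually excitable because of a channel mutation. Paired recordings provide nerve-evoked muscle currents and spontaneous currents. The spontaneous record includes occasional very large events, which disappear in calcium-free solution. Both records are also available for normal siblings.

Losing the largest events does not establish that the rest are single vesicles. In hyperexcitable fly terminals they stay inflated, probably through multivesicular release, and using them underestimates the count. Whether fish behave likewise must be checked directly.

Titrate external calcium for mutants and siblings independently until roughly 80% of motor neuron spikes evoke nothing. Plot about 100 successful responses and read quantal size from the first peak above the failures. Confirm that further calcium reduction leaves this peak in place. Then divide the working-calcium current by it, at the same holding potential.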